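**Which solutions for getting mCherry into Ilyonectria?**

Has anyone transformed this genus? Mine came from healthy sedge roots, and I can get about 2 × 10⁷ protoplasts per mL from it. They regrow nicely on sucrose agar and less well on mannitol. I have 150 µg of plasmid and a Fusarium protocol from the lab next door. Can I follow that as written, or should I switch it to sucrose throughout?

**Best answer:** Either choice could leave your plates empty. The sugar present during DNA uptake can decide success, and good regrowth doesn't identify the right one. Put 200 g/L mannitol in your sugar-Tris-calcium buffer (STC), then prepare 40% PEG4000 in that. It barely dissolves and needs warming, but in Ilyonectria it can outperform sorbitol and sucrose some thirtyfold, or be the only sugar that works.

This advice rests on little evidence, so try each of those sugars at 20%, 40% and 60% PEG, three tubes apiece, and keep whichever pairing gives the most transformants.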